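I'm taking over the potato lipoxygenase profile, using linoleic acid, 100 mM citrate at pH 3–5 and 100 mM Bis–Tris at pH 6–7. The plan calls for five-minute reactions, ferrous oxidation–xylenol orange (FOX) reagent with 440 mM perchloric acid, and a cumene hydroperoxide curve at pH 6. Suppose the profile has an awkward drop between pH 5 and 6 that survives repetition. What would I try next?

That break would fall exactly where the background changes while the calibration stays fixed. A change of background can shift an assay's sensitivity, putting a step into otherwise smooth data.

Cumene hydroperoxide reads roughly 60% higher in citrate at pH 5 than in Bis–Tris at pH 6. My pH 5 rate could well be inflated, and I might wrongly blame Bis–Tris for inhibiting the enzyme.

For reasons unknown, excess acid doesn't free FOX from buffer or pH effects; within Tris alone, the signal doubles from pH 8 to 10. So I'd make five curves, one per condition, each with a blank and using the reaction's own buffer batch. I'd subtract no-enzyme controls, divide by the corresponding slopes and replot. If the drop comes from calibration, it should disappear.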